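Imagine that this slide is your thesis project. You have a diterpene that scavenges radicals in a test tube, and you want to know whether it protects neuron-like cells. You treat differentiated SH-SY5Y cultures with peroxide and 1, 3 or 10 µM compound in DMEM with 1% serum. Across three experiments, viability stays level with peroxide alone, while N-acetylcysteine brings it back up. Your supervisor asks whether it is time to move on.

Before you answer, change the medium. A compound can look inert in low-serum DMEM and yet protect strongly in Neurobasal, with no head start over the peroxide. You will want to point to your positive control, but N-acetylcysteine protects in both. It cannot tell you whether DMEM is hiding something else.

So give your cells six days in 10 µM retinoic acid. Then comes the essential move. One day before treatment, put them in phenol red-free Neurobasal-A with 0.4% antioxidant-free B27 and antibiotics, leaving out serum. Run sister cultures in high-glucose DMEM with 1% serum. If you can manage only one arm, choose Neurobasal.

Next, build a peroxide curve in each. A dose that costs a third of viability in DMEM may cost two thirds in Neurobasal. Worse injury offers more to rescue, so include doses that match the damage. Test your compound alone too, in each medium and differentiation state, because toxicity can shift with both.

Now add compound and peroxide together for 24 hours. Space the concentrations closely, or you may step over the protective window. Carry 1 mM N-acetylcysteine, and add 5 µM carnosic acid as the reference that responds to medium.

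Measure WST-1 and LDH, checking interference without cells. For each medium, subtract the peroxide-only signal from the compound-plus-peroxide signal, divide by vehicle minus peroxide-only, and multiply by 100. Attach confidence intervals. Then test the compound-by-medium interaction, since an asterisk in just one arm does not establish a difference.

If carnosic acid fails in Neurobasal, question its stock and your injury level before trusting any negative. Meanwhile, tell your supervisor that you detected no protection in DMEM at this injury level.

Remember that this advice rests on one laboratory and one responsive compound. The cause is unknown, and Neurobasal is not proven to predict animal results better. Claim only the cells, medium and insult you tested.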